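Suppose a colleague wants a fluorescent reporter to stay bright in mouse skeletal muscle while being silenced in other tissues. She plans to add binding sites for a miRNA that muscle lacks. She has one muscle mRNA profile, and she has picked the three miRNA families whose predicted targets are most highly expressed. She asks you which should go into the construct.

Notice that her evidence for absence comes from comparing different genes within one sample. That comparison is informative in just one direction. Low targets suggest a plentiful miRNA, but high targets imply no detectably greater scarcity than ordinary ones. Once repression is negligible, there is presumably little left to relieve. High target sets also tend toward long, GC-poor 3′UTRs, so the genes themselves may explain their position. You might recognize a miRNA from another tissue among her picks, but that doesn't make the group scarcer.

So have her use the profile to eliminate risky choices. She should take families with over 50 expressed conserved targets and compare them with all expressed predicted targets. Give one vote each for a downward Wilcoxon test at p < 0.1, a downward Welch test on log expression at that threshold, and a top ratio of targets below versus above the background median. Two votes eliminate a family.

Everything remaining, raised or unshifted, is equally eligible. Because some abundant miRNAs leave no signature, she should measure candidates by RT-PCR in muscle and the other tissues before cloning.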